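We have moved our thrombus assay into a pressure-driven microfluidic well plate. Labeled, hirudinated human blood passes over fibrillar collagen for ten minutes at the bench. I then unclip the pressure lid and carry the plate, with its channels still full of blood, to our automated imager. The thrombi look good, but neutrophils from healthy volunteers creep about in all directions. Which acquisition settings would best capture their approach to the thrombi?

Restore the flow before adjusting the camera. Unclipping the lid stops perfusion, and healthy neutrophils then slow and lose their upstream preference, even when surrounded by blood. Their guidance probably comes from attractants carried downstream from thrombi that are still growing.

Use a microscope that accepts the connected plate. Set the pressure to give 100 s⁻¹ with whole blood, and fill the wells for thirty uninterrupted minutes. Record the final twenty. Confirm upstream crawling in healthy samples, and keep a separate stopped channel to measure the effect in your device.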